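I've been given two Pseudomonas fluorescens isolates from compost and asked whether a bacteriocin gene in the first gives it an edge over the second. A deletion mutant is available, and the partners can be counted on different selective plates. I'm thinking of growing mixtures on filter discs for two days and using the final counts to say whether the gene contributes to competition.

Co-culture counts reveal a bacteriocin only if the growth conditions let it act. Syringacin M is the warning here: P. syringae DC3000 suppresses pv. lachrymans-8 after drying and regrowth, yet undried discs show nothing, and SOS induction can miss it too. That isn't established for my compost isolates, so I should test for it.

I'll pair the target 1:1 with the producer and with the mutant, and run both mixtures two ways. One set follows my original plan. The other grows for 16 hours, spends 4 hours off the agar at room temperature sealed over saturated MgCl₂, and regrows until hour 48. Both sets get fresh plates at the same point. Drying kills cells regardless of bacteriocins, so I'll check that producer and mutant recover alike and compare target counts within each set.

If neither set shows suppression, I'll confirm target sensitivity and look for the protein in cells and cell-free washes. If undried discs show it, I'll keep the simpler assay. If only dried discs do, drying and regrowth becomes my protocol.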